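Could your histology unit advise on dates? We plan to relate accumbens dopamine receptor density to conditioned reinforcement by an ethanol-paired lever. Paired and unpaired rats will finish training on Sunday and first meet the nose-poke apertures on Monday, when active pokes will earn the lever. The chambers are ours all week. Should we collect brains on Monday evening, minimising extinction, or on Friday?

Monday collection makes an animal's introduction to a task its only score. Behaviour on new devices can take time to reflect what an outcome is worth, so you might correlate receptor density with indiscriminate poking and overlook a real relationship, with no chance to retest.

An ethanol cue's reinforcing effect can emerge only in certain later sessions, and only in lever-engaging rats, or sign-trackers. Exploration hasn't been shown to explain this, and brief habituation may leave it unchanged. Reports are mixed, with food cues elsewhere commonly effective in one session, so verify the timing in your rats.

Take Friday. Identify sign-trackers on Sunday, then test every rat daily from Monday to Thursday without ethanol. Compare paired with unpaired aperture preference across sessions, and sign-trackers with other paired rats. Specify your behavioural score in advance, and check its correlation with receptor density within groups.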